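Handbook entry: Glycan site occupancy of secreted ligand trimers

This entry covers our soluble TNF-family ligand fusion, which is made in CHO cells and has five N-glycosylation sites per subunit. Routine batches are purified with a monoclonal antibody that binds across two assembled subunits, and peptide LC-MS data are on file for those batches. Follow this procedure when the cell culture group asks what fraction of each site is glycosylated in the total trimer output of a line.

1. Grow at least two independent productions of the His-tagged construct. The archived data cannot answer this request, because conformation-dependent capture can raise apparent occupancy by 20 percentage points or more, including at sites distant from the epitope.
2. Split each harvest between nickel resin and the antibody column. A shared harvest isolates the effect of purification.
3. Collect the trimer peak from the nickel eluate by size exclusion, since the tag also recovers monomers and dimers. Verify it by native gel, which establishes size but not correct folding.
4. Digest and measure both preparations identically so that they are comparable. Occupancy is the glycosylated share of the combined glycosylated and unglycosylated peptide signal.
5. Judge the difference between routes against production variability separately for all five sites, because averaging conceals local shifts. The bias has been little studied, so this comparison is our test of whether it affects this ligand.
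6. Send the nickel and size exclusion values as the answer, with the route marked on every figure. Never adjust archived values by a fixed offset, because the size and even the direction of the bias may depend on the antibody.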